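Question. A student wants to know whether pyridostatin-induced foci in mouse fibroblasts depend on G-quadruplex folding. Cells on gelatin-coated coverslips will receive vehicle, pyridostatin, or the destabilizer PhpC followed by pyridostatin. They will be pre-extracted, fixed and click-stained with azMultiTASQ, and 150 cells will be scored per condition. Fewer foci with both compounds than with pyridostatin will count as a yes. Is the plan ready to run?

Model answer. The design assumes that the opposing compound affects the count only by opposing. Anything given to living cells may also move the readout on its own, and a direct comparison then merges two effects that can cancel.

If PhpC adds foci while preventing some of pyridostatin's, the total could hold steady or climb, and the student would wrongly reject a role for folding. With this staining, PhpC alone can raise counts in cancer cells about 1.5-fold in the nucleus and 4.5-fold in the cytoplasm. The evidence is limited and the cause unknown, so in fibroblasts this is a suspicion to check.

The plan therefore needs a PhpC-only condition, with destabilization read as a smaller ligand-induced rise over that baseline. Give 20 µM PhpC for one hour, then four more hours with or without pyridostatin, starting at 2 µM. For each compartment, confirm that pyridostatin raises counts over vehicle. Then ask, across independent experiments, whether its rise over PhpC alone is smaller, both as a fold change and in foci added.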